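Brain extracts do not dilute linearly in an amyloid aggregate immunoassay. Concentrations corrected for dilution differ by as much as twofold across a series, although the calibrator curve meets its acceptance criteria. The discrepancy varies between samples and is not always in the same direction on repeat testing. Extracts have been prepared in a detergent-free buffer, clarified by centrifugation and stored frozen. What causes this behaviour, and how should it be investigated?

The likeliest cause is inconsistent sampling of large, sticky aggregates. Clarified extracts still contain particles that settle, adsorb to plastic and clump on thawing, which would explain errors that change direction on repeat. After a spin at around 16,000 g, these probably include fragments of diffuse Aβ plaques, so tissue rich in loose deposits may behave worst. Matrix interference or a hook effect usually makes corrected values rise reproducibly with dilution, whereas dissociation makes them fall. A good calibrator curve excludes none of these, because the calibrator differs from native material.

First, prepare three independent dilution series from one thawed, well-mixed extract and assay them in duplicate on one plate. Disagreement between series indicates handling or particles, while disagreement between duplicate wells suggests particles, pipetting or washing. In parallel, test a portion respun at 100,000 g for an hour. Lower but more linear readings implicate particles, although that spin also changes the population being measured and can reorder the samples.

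If much of the signal pellets, treat the extract as a suspension. Keep homogenisation constant, mix while dispensing and check that first and last aliquots agree. Use single-use aliquots, low-binding plastic, standardised mixing and a diluent containing about 1% BSA and 0.05% Tween 20, after checking that it preserves signal. Make each dilution directly from the stock, transferring at least 10 µL.

If a consistent trend remains, dilute in amyloid-free brain extract to hold the matrix constant, and check spike recovery. Work where corrected values agree within about 20%. If no such range exists, compare all samples at one dilution and protein concentration, and report relative units against a pooled extract.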